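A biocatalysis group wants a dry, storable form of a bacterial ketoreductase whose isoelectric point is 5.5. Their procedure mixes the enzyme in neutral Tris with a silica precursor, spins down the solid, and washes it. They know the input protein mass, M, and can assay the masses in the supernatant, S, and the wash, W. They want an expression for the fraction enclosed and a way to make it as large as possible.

Protein is conserved, so capture equals 1 − (S + W)/M. Precipitate mass never enters this expression, and magnesium can increase it while S stays large.

Lowering S requires protein-bearing particles big enough to collect. At pH 7, both silica and this enzyme are negative, which probably hinders growth. Tris can therefore give almost nothing filterable, even with a basic domain attached.

Use 50 mM glycine alone at pH 7.4, monitoring the pH, and capture can approach 1. This last step is empirical and lightly tested, so measure S and W in both buffers first.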